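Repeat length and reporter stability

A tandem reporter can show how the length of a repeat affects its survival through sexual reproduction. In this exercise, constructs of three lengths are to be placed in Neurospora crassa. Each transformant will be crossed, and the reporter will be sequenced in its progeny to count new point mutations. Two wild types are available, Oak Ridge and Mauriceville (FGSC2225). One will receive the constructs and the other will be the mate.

Put the constructs in Oak Ridge. Mauriceville carries a mutant rid gene and largely lacks repeat-induced point mutation (RIP), so expect a handful of mutations per genome per cycle instead of over a hundred. RIP precedes nuclear fusion, and a proficient mate does not rescue Mauriceville. Reporters placed there would probably look stable at every length, although this is inferred from native repeats. Check rid in each parent, and confirm in a pilot cross that the host's own repeats acquire C-to-T or G-to-A changes. Leave deficient genomes out of any typical rate.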